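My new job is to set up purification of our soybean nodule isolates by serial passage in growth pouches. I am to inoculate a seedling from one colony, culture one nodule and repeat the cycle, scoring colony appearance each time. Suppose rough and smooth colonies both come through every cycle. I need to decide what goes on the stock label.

Ordinarily I would trust passage and write "dimorphic", but two different bacteria can travel together through both colonies and nodules. More cycles cannot settle this.

I'll give one colony five minutes of maximum-speed vortexing in buffered sodium deoxycholate, at a level that spares rough and smooth alike. That has worked before, though whether it beats simple dilution is unknown. I'll dilution-plate, wait at least a week, then replate and fingerprint several of each. If they stay true to type and clearly differ genetically, I'll identify and label two stocks.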